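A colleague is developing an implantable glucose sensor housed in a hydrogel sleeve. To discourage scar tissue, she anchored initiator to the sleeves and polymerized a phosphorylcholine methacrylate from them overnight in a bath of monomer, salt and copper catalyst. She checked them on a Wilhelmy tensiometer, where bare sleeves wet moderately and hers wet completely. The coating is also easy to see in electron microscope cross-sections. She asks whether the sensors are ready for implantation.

The usual approach is to accept the most wettable coating, but a tensiometer cannot tell whether growth has spoiled the surface texture. A brush that reaches micrometres can roughen a gel severalfold and attract a much thicker capsule than no coating would. Her complete wetting and visible layer both suggest overgrowth.

She should first scan bare and coated sleeves by optical profilometry, using identical settings. If the coated ones are much rougher, she should remake them with free, sacrificial initiator in the bath. Chain length in repeat units is roughly conversion × [monomer]/[free initiator], so 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate limits it to about ten.

The new sleeves should be no rougher than bare ones. Their contact angle will hardly move, so she should confirm grafting by surface phosphorus. Such short brushes can prevent encapsulation, although the evidence comes from one mouse strain, site and duration, and roughness is only the likely explanation. She still needs to compare capsules around coated and bare sensors at her intended site.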